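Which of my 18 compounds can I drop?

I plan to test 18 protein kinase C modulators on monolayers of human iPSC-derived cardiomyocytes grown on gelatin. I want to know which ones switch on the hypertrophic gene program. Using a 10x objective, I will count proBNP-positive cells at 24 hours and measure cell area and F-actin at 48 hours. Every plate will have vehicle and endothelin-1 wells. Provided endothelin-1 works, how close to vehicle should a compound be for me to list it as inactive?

No imaging cutoff will justify that label. In cultures like yours, a compound can raise NPPA or NPPB roughly two- to fivefold while morphology and the share of proBNP-positive cells look unchanged. Endothelin-1 is a strong stimulus, so it can pass on a plate where moderate actives go unseen. Measure both transcripts by qPCR before dropping anything.

1. Seed about 500,000 cells per well in 12-well plates. Performance in smaller wells is not established.
2. Treat for 24 hours. Include vehicle, 100 nM endothelin-1 and, preferably, 10 nM bryostatin-1 as a moderate control.
3. Assay NPPA and NPPB, since a compound may move only one. ACTB and 18S are workable references.
4. For each gene, subtract the mean reference Ct from its Ct to get ΔCt. The log2 fold change is vehicle ΔCt minus treated ΔCt.
5. Repeat across independent differentiations, calculate a confidence interval on the log2 values, and convert its limits to fold changes.
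6. Call a compound inactive only if the upper limits for both genes are below 1.5-fold. This cutoff is a starting rule that has not been validated.

If you hope to use imaging for triage, first treat sister wells with vehicle and each of the two controls across about four differentiations. Compare 24-hour qPCR with your usual imaging. Should qPCR miss either stimulus, troubleshoot the cells and reagents. Should only qPCR detect bryostatin-1, do not triage by imaging. If an imaging readout reliably catches both, it can set the order of your qPCR queue, although weaker or differently acting compounds could still escape it.

Also, do not reject a plate because endothelin-1 leaves cell area unchanged or reduces fiber area. Both can happen with successful stimulation.

Budget RNA wells for all 18 compounds, and let the two transcripts decide which ones you drop.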